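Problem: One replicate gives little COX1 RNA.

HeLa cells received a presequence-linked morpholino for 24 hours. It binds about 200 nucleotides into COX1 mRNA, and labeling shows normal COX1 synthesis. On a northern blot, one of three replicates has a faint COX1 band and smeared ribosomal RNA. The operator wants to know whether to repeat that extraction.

Repeat it with fresh RNase-free reagents, and check integrity before loading. In cultured human cells, a morpholino that blocks COX1 translation can rapidly deplete the message without cleaving it. Impaired translation is only the proposed cause, and labs disagree on how ribosome inhibitors affect this RNA, so check RNA and new protein for each blocking reagent. This morpholino, however, binds internally and leaves synthesis intact, so that explanation does not apply. The smeared ribosomal RNA points to ordinary sample degradation. Exclude the lane and replace the sample.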